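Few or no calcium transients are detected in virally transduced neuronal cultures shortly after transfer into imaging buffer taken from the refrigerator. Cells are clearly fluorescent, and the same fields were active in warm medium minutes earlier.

The buffer is most likely too cold. Cooling strongly suppresses synaptic release and network bursting while leaving cells fluorescent. Return the cultures to their conditioned medium in the incubator for about 30 minutes, and warm an aliquot of buffer to 37°C. Then exchange gently, allow 10 to 15 minutes to settle, and image at 35 to 37°C. Measure the temperature in the dish, since an unheated immersion objective draws heat away.

If they stay quiet in warm buffer, check these in order:

- The recipe may dampen excitability. Compare it with your medium, and try about 2 mM calcium, 0.8 to 1 mM magnesium, 4 to 5 mM potassium and 10 mM glucose.
- The osmolality may be mismatched. Aim for within about 10 mOsm of the culture medium, as Neurobasal is much more dilute than many imaging salines.
- The pH may be off. Use HEPES buffer adjusted to 7.3 to 7.4 at imaging temperature, or supply CO2 if it relies on bicarbonate.

At the end of a run, apply 50 mM KCl. A large response shows that the cells and sensor work and only spontaneous activity is missing. If you need data straight away, image in warm conditioned medium with 5% CO2, where you already know they are active.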